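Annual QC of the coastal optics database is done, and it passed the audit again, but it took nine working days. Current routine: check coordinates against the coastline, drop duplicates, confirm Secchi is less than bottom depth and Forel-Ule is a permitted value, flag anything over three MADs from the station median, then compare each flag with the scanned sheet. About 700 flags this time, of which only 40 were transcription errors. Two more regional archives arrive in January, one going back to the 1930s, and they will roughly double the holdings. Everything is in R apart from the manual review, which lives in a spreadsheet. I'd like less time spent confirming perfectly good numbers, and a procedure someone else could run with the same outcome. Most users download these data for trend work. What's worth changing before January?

I'd change the outlier rule first, then add a check for shifts over time, which matter more to trend users than isolated typos.

1. Make flags reflect expected conditions. A single station median flags ordinary seasonal extremes and real change. Fit season, a smooth trend and station effects in mgcv, using log Secchi, and score the residuals. Pool sparse stations regionally, and floor the Forel-Ule MAD at one class, since it can be zero.

2. Tune on this year's 700 decisions. Rank them by the new score and see how far down you must go to recover, say, 38 of the 40 errors. Promote likely decimal slips and mismatches between colour and Secchi, since a real event usually moves both. Also check about 200 random records below the cutoff, including previously unflagged ones, to estimate what you miss. If modelling gains little, use station-by-season medians at four or five MADs.

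3. Look for errors affecting whole batches. Plot residuals and value frequencies by year and source, looking for steps, feet recorded as metres and changed colour scales. Older crews may have carried only the Forel set (1-11), giving permitted values but false browning once the Ule set (12-21) arrived. So before screening outliers, tabulate each source's yearly share of 12 or more in turbid samples (Secchi roughly 2 m or less). Where comparable full-scale years have many and a period has almost none, mark that whole period as probably capped and unsuitable for colour trends. Annotate breaks and compare with neighbouring stations before adjusting anything. Keep readings where the disc was visible on the bottom as lower bounds, because dropping them removes the clearest days.

4. Make decisions permanent. Have R export a review queue with record IDs, scan links and fixed verdicts (confirmed, corrected, unreadable), then apply a versioned decision log to untouched raw data. Import your existing spreadsheets so that unchanged, verified values never return. Confirmed extremes stay in the data.

5. Test the handover. Lock package versions with renv, write a page of decision rules, and have a colleague independently review 50 flags. Tighten the rules wherever you disagree.

6. Request samples and field manuals from both archives now. Check units, disc size, missing-value codes, coordinate precision and overlap with your holdings. Pilot a few hundred records from each, since older handwritten sheets may need their own cutoff.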